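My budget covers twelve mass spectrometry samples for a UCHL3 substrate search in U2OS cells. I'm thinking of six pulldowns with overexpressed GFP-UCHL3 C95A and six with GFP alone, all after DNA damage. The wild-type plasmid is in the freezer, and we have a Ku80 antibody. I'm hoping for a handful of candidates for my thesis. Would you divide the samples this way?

I would run four each of wild type, C95A and GFP. With only the mutant as bait, you stand to miss candidates such as Ku80. It is a UCHL3 substrate in vitro and comes down with overexpressed wild type in U2OS cells, but is undetectable on blots of C95A pulldowns. Whether C95A captures other substrates remains open.

Before spending the budget, use your antibody on small pulldowns of all three, loading equal recovered bait. Expect Ku80 with wild type only, in which case wild type against GFP is your main comparison. If C95A matches or beats it under your conditions, rely on both. If neither exceeds GFP, probe another partner. The blot won't predict how other proteins behave.

Analyse each bait against GFP, starting with a twofold cutoff and a 5% false discovery rate, and never require mutant enrichment over wild type. Then test catalysis by treating bead-purified, ubiquitylated candidates with GST-UCHL3 or GST and blotting for ubiquitin loss.

Thaw the wild-type plasmid, and keep its hits even where C95A recovers nothing.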